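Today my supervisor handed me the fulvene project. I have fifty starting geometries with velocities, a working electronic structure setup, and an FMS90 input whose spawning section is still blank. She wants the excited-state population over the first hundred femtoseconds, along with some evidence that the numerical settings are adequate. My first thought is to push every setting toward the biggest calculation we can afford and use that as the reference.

Every spawned function behind an FMS90 population curve has passed two opposing tests governed by one number. It needed |S(parent, child)| > omax when spawned, and |S(child, existing)| < omax after being propagated backward. That leaves me no direction in which to push omax for a reference. Around 0.9 I would lose children for being unlike their parents, and around 0.1 I would lose them as redundant. Fulvene could look too long-lived either way, with nothing amiss in the norm or energy.

I will report 0.5, then rerun my fifty starts at 0.4 and 0.6, since that window is only a rule of thumb. If the curves separate, I will tally the successful spawns and see which test blocked the others.

My instinct does suit csthresh, which converges downward and may matter more. I will plot couplings from a few permissive pilot runs and put it at the foot of the peaks. I will also use 0.01 for poptospawn and the usual widths. When I show her the curves, I should explain that agreement does not prove accuracy.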